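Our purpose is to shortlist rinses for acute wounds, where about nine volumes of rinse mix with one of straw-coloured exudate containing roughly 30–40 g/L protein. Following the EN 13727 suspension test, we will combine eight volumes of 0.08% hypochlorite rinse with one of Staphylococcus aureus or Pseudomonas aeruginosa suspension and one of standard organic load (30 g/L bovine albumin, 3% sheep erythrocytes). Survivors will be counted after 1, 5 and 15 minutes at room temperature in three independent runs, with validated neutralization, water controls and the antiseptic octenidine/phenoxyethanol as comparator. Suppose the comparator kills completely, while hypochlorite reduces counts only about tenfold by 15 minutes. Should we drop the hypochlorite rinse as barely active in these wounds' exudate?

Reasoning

Hypochlorite is used up by the material it oxidizes, so the result depends on supply against demand. Taken as sodium hypochlorite, 0.08% is about 11 mM, or just under 9 mM after mixing. Albumin ends up at 3 g/L, matching the 3–4 g/L of protein in a rinsed wound, so the dilution is fair. A technical failure also seems unlikely, given validated neutralization, water controls and a working comparator.

How much oxidant would that albumin take? It is about 45 µM, and each molecule can consume roughly one to two hundred hypochlorite molecules through its sulfur, amine and aromatic groups. That makes 5–9 mM, close to the whole supply. Albumin alone might therefore leave a little free chlorine, along with chloramines that kill more slowly but could matter over fifteen minutes. Near this balance, a modest extra demand can change survival by orders of magnitude.

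That makes me look at the erythrocytes. At a final 0.3%, with about 330 g/L haemoglobin inside them, they add around 1 g/L of protein. Total protein is still within the wound range, but its composition has changed. Globin and haem could together consume a few millimolar of oxidant, and red cell contents also react with chloramines, eroding the slower killing too. Straw-coloured exudate contains very few red cells. The standard load could thus extinguish activity that would persist in these wounds. The comparator cannot exclude this, because octenidine disrupts membranes and does not depend on a reserve of oxidant.

I would not drop the rinse on this result. The risk of a false rejection is substantial, although the balance is too close for me to be sure that the rinse works in exudate. Repeat the same time course at nine to one in pooled, straw-coloured acute wound exudate, with the standard load run alongside, with and without erythrocytes. If killing remains around tenfold in the exudate itself, the rinse can fairly come off the shortlist.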